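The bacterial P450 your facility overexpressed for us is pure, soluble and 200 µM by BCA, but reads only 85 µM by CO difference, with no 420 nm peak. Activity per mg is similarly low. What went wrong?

Most likely, a little over half of the protein has no heme. BCA counts all the polypeptide, whereas CO difference counts only properly assembled enzyme, so your numbers suggest about 43% occupancy. That fits the low activity, and the absent 420 nm peak argues against damaged heme sites. Strong overexpression often outruns heme synthesis in E. coli.

The quickest check is a UV-visible spectrum of the oxidized protein. Compare the ratio of the Soret peak, near 417 nm, to A280 with the published value for your enzyme.

- A ratio around half the expected value supports missing heme. A pyridine hemochrome assay giving about 85 µM would confirm that CO is detecting all the heme present.
- A normal ratio with total heme near 200 µM suggests incomplete reduction or CO saturation, although that would not explain the activity. Repeat at 2 to 5 µM with fresh dithionite, scanning until the peak stops growing.
- A normal ratio with heme near 85 µM suggests BCA is overreading. Remove any DTT or other reductant by desalting, then measure again.

If heme is short, the best fix is for us to repeat the expression with 0.5 to 1 mM 5-aminolevulinic acid and about 0.1 mM iron salt, added 30 minutes before induction. Using 0.1 mM IPTG at 20 to 25 °C helps heme supply keep pace. Should loading stay low, one fallback is coexpressing the heme uptake receptor ChuA and adding hemin to the medium. Another is incubating the cleared lysate for 16 hours with 0.02 mg hemin per mg total protein before purification. This suits CYP152 enzymes, where many of the empty sites can still bind heme after lysis. For other P450s, we would first test a small portion against untreated lysate.

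You can also try rescuing a small aliquot of this batch by slowly adding one equivalent of fresh hemin per empty site, incubating overnight at 4 °C and desalting. P450s reconstitute unpredictably, so judge success by the 450 nm peak and activity, since nonspecifically bound heme also adds color.

Meanwhile, recalculate turnover using 85 µM as the enzyme concentration. If it matches the literature, this batch is usable for most kinetics and conversions when dosed on that basis.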